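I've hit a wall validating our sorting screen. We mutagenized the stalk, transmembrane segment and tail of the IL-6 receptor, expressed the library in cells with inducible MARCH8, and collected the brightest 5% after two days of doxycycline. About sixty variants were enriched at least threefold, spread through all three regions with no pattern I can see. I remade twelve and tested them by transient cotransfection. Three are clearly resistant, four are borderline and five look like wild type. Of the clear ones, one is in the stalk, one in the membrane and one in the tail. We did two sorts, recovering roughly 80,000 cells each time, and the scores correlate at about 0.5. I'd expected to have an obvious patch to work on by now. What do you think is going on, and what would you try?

I suspect you have a few real hits in a noisy list. A correlation of 0.5 and three clear validations out of twelve fit that, and there may be no single patch. I'd consider these causes in order:

1. Sampling noise is inflating enrichment. Filter out variants with low input counts, require enrichment in both sorts, and average by position, using synonymous variants as the baseline if you have them.
2. The bright gate also selects high expressers and cells that failed to induce MARCH8. Score against an uninduced sort and gate on an induction reporter if available.
3. Transient overexpression is overwhelming partial resistance. Retest in the inducible line.
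4. Several regions really contribute, perhaps with the stalk and helix positioning the receptor and the tail supplying ubiquitin acceptors.

Start with the reanalysis, and run your twelve variants plus wild type in the inducible line at 0, 10, 100 and 1,000 ng/mL doxycycline. High expressers will start brighter but fall by the usual proportion, whereas resistant variants will fall less.

Then scan around the three clear hits, plotting membrane positions on a helical wheel, since one face looks scattered in linear sequence. Even a validated membrane hit may introduce interference without removing a contact, so include a receptor with its hydrophobic segment replaced by polyvaline of equal length, keeping the boundary anchors. If it reaches the surface and stays sensitive, the replaced side chains are dispensable and you can focus on the stalk and tail. If the map stays murky, resort into four bins, with and without subsaturating doxycycline, recovering a few hundred cells per variant.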